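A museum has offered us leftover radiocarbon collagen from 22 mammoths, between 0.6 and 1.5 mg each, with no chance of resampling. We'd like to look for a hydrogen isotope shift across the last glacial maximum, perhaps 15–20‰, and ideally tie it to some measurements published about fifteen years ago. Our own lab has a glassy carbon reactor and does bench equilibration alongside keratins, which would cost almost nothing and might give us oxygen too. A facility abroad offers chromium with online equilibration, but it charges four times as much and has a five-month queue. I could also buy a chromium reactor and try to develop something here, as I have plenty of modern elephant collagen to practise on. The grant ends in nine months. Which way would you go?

I'd book the facility abroad now. Glassy carbon loses some collagen hydrogen as HCN, and keratin doesn't match collagen's exchange behaviour, so your own method risks biases approaching your signal. Developing chromium could easily consume the nine months.

1. Get a firm date and minimum sample mass. At a typical 0.3–0.5 mg per analysis, your smallest samples may allow only one shot, so ask about measuring exchange on the larger ones and applying it throughout. Online equilibration under vacuum at 60°C for two hours may give only about 6%, so borrowing the usual offline 20% could cause an error bigger than your signal. Labs differ on this, so have them confirm their fraction on your practice collagen.
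2. Ask the museum for C:N values and pretreatment records, particularly consolidants and ultrafiltration, and check that treatment and locality aren't confounded with age.
3. Have all 22 run in one randomised session with collagen standards. Send elephant collagen ahead to test the small masses, checking CITES requirements first. Cattle collagen avoids that paperwork.
4. Find out how the published values were measured, including the equilibration method and whether exchange was measured or assumed. They probably used glassy carbon and offline equilibration, and could be offset by 10‰ or more. Rerunning some of that material is the best bridge; otherwise, compare trends only.

If the facility can't deliver by month seven, I'd try chromium at home, committing mammoths only once small elephant aliquots repeat within about 3‰ across runs and reference collagens read correctly. Your existing setup makes sense if oxygen is essential, but I'd use only leftovers from the largest samples, after the hydrogen results are back.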